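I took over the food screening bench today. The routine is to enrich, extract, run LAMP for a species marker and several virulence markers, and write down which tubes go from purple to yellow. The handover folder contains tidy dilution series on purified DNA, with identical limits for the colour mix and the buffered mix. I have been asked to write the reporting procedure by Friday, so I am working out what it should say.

What stands out is that nothing in this folder was measured in food extract. Yellow requires a large pH drop, and a primer set that slows down in extract could make product yet leave the tube purple. I can't let the species marker vouch for the others, because the loss may be confined to one set.

So I need evidence target by target. I'll spike food known to be negative at five tenfold levels, starting from 1 CFU per portion, with replicates, and follow our usual enrichment and extraction. After noting colours, I'll take the tubes next door for a gel and put the extracts through qPCR. Purple with a ladder would implicate the readout. A hit by qPCR alone would suggest weaker amplification.

I'd suspect slow sets first, perhaps any lacking a loop primer, though that explanation is unproven and I'll test them all.

Friday's draft will require qPCR on purple virulence tubes from species-positive samples, or else the label "unconfirmed". I'll lift that requirement for each marker once its colour limit matches qPCR in our food.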